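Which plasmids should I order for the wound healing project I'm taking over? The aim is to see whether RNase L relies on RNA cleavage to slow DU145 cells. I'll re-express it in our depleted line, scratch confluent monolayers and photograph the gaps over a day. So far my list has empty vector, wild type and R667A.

R667A alone could mislead me. It doesn't restore suppression of DU145 migration, yet Y312A, an apparently inactive activator-binding mutant, does. One exception can't settle the mechanism, so I'll run both and check their expression and cleavage activity in these cells. I also need the nuclease-free fragment 1–335, whose effect on migration is uncertain, tested in knockouts. Calling cleavage dispensable will take rescue by both that fragment and a mutant with no detectable activity. I'm adding Y312A, the fragment and a knockout line to the order.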